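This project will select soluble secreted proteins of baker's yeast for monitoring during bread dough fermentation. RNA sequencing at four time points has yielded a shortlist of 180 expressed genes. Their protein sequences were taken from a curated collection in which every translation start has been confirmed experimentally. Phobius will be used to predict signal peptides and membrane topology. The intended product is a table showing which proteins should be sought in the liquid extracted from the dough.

**Assessment of the input.** Filtering on a single Phobius run loses secreted proteins when an ORF caller such as TransDecoder has begun translation too early. A signal peptide preceded by false residues can be scored as a membrane helix, and such sequences need to be shortened to the methionine just upstream of that helix and rescored. The sequences in this project have experimentally confirmed starts, and the RNA data served only to choose the genes. The standard filter will therefore be applied to the unaltered sequences.

**Procedure.**

1. Each shortlisted gene will be matched to its curated protein, and the accession and collection version will be recorded.
2. All 180 proteins will be submitted to Phobius once.
3. Proteins with a signal peptide and no transmembrane segment will be classed as soluble secretory candidates.
4. Proteins with any transmembrane segment will be classed as predicted membrane proteins. This includes those whose only helix lies close to the N-terminus.
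5. Proteins with neither feature will be classed as lacking a predicted secretion signal.
6. A second predictor will be run on the soluble candidates to check their cleavage sites, and conflicting calls will be noted.

**Interpretation.** An early helix without a signal peptide will be read as a probable membrane anchor. Shortening such a protein would discard authentic sequence and could produce a false secretion call.

A signal peptide indicates entry into the secretory pathway, but some proteins that enter it remain in the endoplasmic reticulum, vacuole or cell wall. Existing localization annotations will be listed beside each candidate to help set priorities for measurement.

**Reporting.** The final table will give the accession, class, helix count and predicted cleavage position for each protein. The report will state that the screen does not detect export by routes that use no signal peptide.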